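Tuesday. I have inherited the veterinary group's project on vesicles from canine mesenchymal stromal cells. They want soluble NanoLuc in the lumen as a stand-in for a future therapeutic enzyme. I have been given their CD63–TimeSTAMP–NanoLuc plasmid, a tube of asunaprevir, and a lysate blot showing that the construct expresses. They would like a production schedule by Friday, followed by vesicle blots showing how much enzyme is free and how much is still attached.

My instinct is to inhibit, load and wash, but that would probably leave the enzyme anchored, even after days of warming. I'll produce without drug instead, since NS3 seems slow enough that some fusion gets sorted first. I'll collect at 48 hours and regard cleavage as finished once purified.

One dish gets 3 µM asunaprevir as my uncut reference, and I'll compare free NanoLuc bands per particle. This reasoning comes from Cre in HEK293-derived cells, so I'll also test whether a day at 37 °C changes anything. If release is poor, I'll reclone with the C1A/S155D DnaB mini-intein.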